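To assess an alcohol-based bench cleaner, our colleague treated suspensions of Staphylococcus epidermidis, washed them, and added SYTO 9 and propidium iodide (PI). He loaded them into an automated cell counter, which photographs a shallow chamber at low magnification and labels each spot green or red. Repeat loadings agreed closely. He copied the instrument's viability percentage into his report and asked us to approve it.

That percentage is only an upper bound on survival among counted cells, and the red percentage is a lower bound on damage. SYTO 9 also attaches at or near the membrane, where PI does not supplant it. Damaged cells that appear to have lost their nucleic acids show no red but keep a green border. Like any widefield system, the counter blurs them into green spots, and it does so on every loading.

The green population therefore needs a closer look.

1. Image treated, untreated and killed suspensions at a resolution separating border from interior, ideally by structured illumination.
2. View each channel separately, since the stronger colour can mask the other. Score PI-free green interiors as intact (I), red interiors with or without green borders as damaged (R), and hollow, PI-free green rings as damaged too (H).
3. Calculate the intact fraction as I/(I+R+H) for each treatment. Accepting rings as live multiplies it by 1+H/I, which would be 1.25 if a fifth of green cells were hollow.
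4. Image the same cells after adding DAPI, then PI, then SYTO 9. Empty cells should emerge only at the end, as rings. SYTO 9 goes last because 405 nm light excites it too. FM 1-43 can confirm the border's position.
5. Back any survival claim with colony counts, as intact cells may not be viable.

Watch for red shells surrounding green interiors, which suggest extracellular nucleic acids. If these are frequent, neither bound holds. Scanning electron microscopy cannot settle the matter, because PI-positive cells often look normal, and using only DAPI with PI drops empty cells from the total.

Support for these rings is qualitative, comes mostly from ethanol-treated biofilms of one S. aureus strain, and is mixed across labs. Confirm them with this organism, cleaner and dye concentration before correcting any figures.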